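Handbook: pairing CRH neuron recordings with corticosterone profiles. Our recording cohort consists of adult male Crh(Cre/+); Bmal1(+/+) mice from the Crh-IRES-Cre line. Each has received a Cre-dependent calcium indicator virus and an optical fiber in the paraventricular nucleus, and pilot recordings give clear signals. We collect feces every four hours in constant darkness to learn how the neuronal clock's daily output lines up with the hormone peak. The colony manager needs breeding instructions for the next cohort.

1. Check whether Cre must delete anything. One Crh-IRES-Cre copy can leave BMAL1 in the CRH neurons of Bmal1(fl/fl) mice, so that knockout calls for two copies. Labs' results are mixed, so anyone attempting it should check by staining.
2. Note that this cohort is Bmal1(+/+). Cre only switches on an indicator, which already works.
3. Cross Crh(Cre/+) with wild-type mice as usual and keep the carriers, because heterozygosity limits knock-in side effects.
4. Record as planned, then confirm expression and fiber placement histologically to establish where the signal arose.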